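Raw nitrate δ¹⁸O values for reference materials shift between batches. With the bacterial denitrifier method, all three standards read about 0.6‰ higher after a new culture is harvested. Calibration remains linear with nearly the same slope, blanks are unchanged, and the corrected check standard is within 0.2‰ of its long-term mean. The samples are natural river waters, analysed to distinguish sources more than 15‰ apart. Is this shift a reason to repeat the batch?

No, keep the batch. A common offset after a new harvest is normal with the denitrifier method, and it is exactly what calibrating each batch removes. Cultures differ slightly in oxygen exchange and in fractionation during conversion to N₂O, and the instrument's raw scale also moves from day to day.

Your checks show that the correction worked. The nearly unchanged slope indicates that exchange and scale compression have barely altered, the blanks are steady, and 0.2‰ on the check standard is within typical δ¹⁸O precision of about 0.3 to 0.5‰. Even uncorrected, 0.6‰ would hardly affect a distinction between sources more than 15‰ apart.

Calibrate the samples against the standards run with that same culture, and report them with your usual long-term uncertainty. No further correction is needed. I would repeat a future batch if:

- The corrected check standard fell outside your control limits, commonly three standard deviations from its long-term mean.
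- The slope changed markedly or the calibration became nonlinear.
- Blanks rose appreciably, or N₂O yields were low or erratic.

It is worth recording the harvest date alongside the slope, intercept and check value on a control chart, so that routine steps like this one are easy to recognise.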